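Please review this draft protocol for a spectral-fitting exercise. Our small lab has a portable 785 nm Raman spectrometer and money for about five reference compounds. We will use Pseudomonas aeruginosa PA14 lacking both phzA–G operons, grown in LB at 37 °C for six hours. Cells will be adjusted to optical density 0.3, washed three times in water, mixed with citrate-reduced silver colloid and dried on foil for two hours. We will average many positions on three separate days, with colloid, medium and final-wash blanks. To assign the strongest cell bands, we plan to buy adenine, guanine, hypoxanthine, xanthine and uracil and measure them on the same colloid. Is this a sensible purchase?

Buying these five assumes that the strongest bands will come from small molecules reaching the silver, that those will mostly be nucleobases, and that nothing peculiar to Pseudomonas will outshine them. The first two steps seem sound. Enhancement falls off within a few nanometres of the metal, so preformed colloid reports mainly on what adsorbs to it. Cells washed into water starve, degrade RNA and release bases, and purines bind silver well and give intense ring-breathing bands at roughly 650 to 740 cm⁻¹. Two hours of drying allows time for that release.

The third step is where I would expect trouble. PA14 normally makes pyocyanin, which absorbs towards the near infrared and could dominate a 785 nm spectrum even as a minor residue. I would then be fitting a pigment with nucleobases. But deleting both phz operons removes the precursor of pyocyanin and the other phenazines, so that route is closed. Could another product take its place? Pyoverdine is limited by the iron in LB and is largely washed away. Quinolones could stay with the membranes, but neither they nor pyoverdine have a comparable resonance advantage at this wavelength, so I have little reason to expect them to displace the purines.

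LB itself contains nucleobases, and citrate has its own bands, but three washes and the planned blanks address both. Measuring the standards on the same colloid also captures the adsorption shifts that would make powder spectra misleading, although competition for silver means the fitted weights will not be concentrations.

That leaves the fifth slot. The four purines are the obvious candidates, and uric acid or AMP could compete with uracil. AMP would largely duplicate adenine, however, and uric acid might help only if enough accumulates before further breakdown. Uracil is a plausible RNA product with a distinct band near 800 cm⁻¹, so I see no compelling swap.

The risk that this set misses the strongest bands looks low, and I would buy the five as planned.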